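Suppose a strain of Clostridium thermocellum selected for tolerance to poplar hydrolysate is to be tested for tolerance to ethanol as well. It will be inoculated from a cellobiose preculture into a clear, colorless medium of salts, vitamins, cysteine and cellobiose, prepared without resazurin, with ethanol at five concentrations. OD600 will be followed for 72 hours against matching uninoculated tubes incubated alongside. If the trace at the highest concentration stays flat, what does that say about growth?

The answer follows from what the photometer adds together. At low density, a culture's optical density is approximately S + C, where S is scattering by cells and C is absorbance by dissolved substances. A clear blank contributes only its own dissolved absorbance, B. The blanked reading is therefore

R = S + (C − B).

Between two sampling times, the change in R equals the change in S plus the change in (C − B). A flat trace means constant scattering as long as the second term holds still. For growth to be hidden, the culture must lose absorbance relative to its blank while it gains cells.

That can happen in medium containing poplar hydrolysate, which C. thermocellum can lighten enough to give negative values of R. This is inferred from such readings and from fading seen by eye, without a color measurement. The cells might break down colored compounds, or a difference in pH or redox state might alter the color of the hydrolysate or resazurin. Either route needs something colored in the liquid at the outset.

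This medium is colorless and contains neither hydrolysate nor resazurin. The strain's history of selection puts no color in the tube. Both C and B start at essentially zero, so there is no absorbance to lose, and the expression reduces to R = S. The ordinary procedure follows directly.

1. Prepare culture tubes and an uninoculated tube at each ethanol concentration, and incubate them together.
2. At time zero, set the photometer to zero at 600 nm with the matching uninoculated tube.
3. Mix each culture and record its reading.
4. Repeat the zeroing and reading at every time point through 72 hours.
5. Plot the readings against time, and score a sustained rise above the starting value as growth.

Report a flat trace at the highest ethanol concentration as no detectable growth within 72 hours.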